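Blocking a protein's synthesis is meant to reveal what depends on it. In sea urchin embryos, however, blocking β-catenin shortly after fertilization leaves skeleton-forming genes active, because the little already made is sufficient. Other genes fall, so the block seems convincing.

Feeding coated beads to white blood cells by pipette can also miss a difference. Antibody and complement coatings both prompt ready engulfment, possibly because contact is firm and prolonged, although complement performs worse in free suspension. Each test demands so little that a diminished signal passes.

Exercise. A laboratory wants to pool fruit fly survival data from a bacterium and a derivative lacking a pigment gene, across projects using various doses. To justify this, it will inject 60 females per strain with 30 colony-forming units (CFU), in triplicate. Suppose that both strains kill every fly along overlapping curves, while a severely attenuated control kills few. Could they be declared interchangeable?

Solution. The claim would rest on one undemanding test. Death corresponds to gene activation or engulfment, and the derivative's remaining ability to the leftover protein or weaker coating. A modestly impaired strain probably still defeats the fly, so unequal strains could be pooled. The control, like the urchin genes that do fall, gives false reassurance. Here the cure lies in dose, with no need for an earlier intervention or a different assay.

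The laboratory could say only that no difference was detected at this dose. Even 30 CFU can saturate killing and hide attenuation visible at 10. Before treating the gene as dispensable, it should titrate the parent to 90–95% mortality and compare strains there and threefold higher, confirming doses by plating and following the flies for four days.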